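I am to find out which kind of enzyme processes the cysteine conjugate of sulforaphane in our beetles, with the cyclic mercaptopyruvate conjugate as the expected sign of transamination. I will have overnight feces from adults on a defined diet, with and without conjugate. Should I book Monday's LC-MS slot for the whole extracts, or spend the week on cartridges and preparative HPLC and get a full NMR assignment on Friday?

Most people would worry about mistaking a food component for a metabolite, but the group without conjugate covers that.

What bothers me is the week of handling before anyone looks. Molecules don't stop reacting on collection, and the longer they have, the more the sample shifts from what was made to what it decays into. I remember ACE2, which insect cells secrete perfectly well but which loses its purification tag in the medium, probably by cutting it off itself. Someone who sees only the poor final yield blames the cells.

I could likewise credit the beetle with something that happened afterwards. Friday's tube would overstate the mercaptopyruvate conjugate, understate its precursor, and send me after aminotransferases on poor grounds.

The particular chemistry has to be looked up. A 4-amino analogue, one dalton lighter and still bearing cysteine's nitrogen, converts unaided into that conjugate during these purification steps. Even a perfect NMR assignment would leave transamination unproven.

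So I'll take Monday, extract just before injecting, and search for both anions, 295.025 and 296.009. Then I'll feed conjugate made with [¹³C₃,¹⁵N]cysteine. If the lighter compound moves up four daltons, enzymes that oxidise amino groups go first on my list. If it is missing even from fresh samples and short tissue incubations, and turnover needs a keto acid, I'll pursue aminotransferases.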